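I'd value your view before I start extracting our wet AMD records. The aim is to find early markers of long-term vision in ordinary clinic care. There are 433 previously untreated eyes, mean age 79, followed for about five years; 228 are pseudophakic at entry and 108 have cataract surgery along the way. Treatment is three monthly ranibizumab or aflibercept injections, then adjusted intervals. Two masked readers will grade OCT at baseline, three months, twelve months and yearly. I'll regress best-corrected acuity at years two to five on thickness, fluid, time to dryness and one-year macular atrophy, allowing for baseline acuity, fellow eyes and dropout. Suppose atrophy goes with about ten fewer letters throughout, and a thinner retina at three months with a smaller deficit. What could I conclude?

You could conclude that macular atrophy at one year marks a lasting disadvantage of about two chart lines, and that a thin retina at three months is an earlier, weaker warning. That fits the biology. Atrophy means lost photoreceptors and pigment epithelium, and thinness once fluid clears can reveal tissue already gone.

I did wonder about the 108 cataract operations, since they change acuity along the way. To create your gap, though, lens opacity would have to differ greatly between eyes with and without atrophy, year after year. Over half the eyes are pseudophakic from the start, and only a quarter have surgery. If an operation gains roughly ten letters, even a twenty percentage point difference in surgery rates shifts the comparison by only about two letters. Surgery is also an unlikely cause of the atrophy, and operations after year one cannot affect your early grades.

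So go ahead with the extraction. You would be reporting prognostic markers under routine treatment, useful for counselling patients, without implying that drying the retina does harm.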